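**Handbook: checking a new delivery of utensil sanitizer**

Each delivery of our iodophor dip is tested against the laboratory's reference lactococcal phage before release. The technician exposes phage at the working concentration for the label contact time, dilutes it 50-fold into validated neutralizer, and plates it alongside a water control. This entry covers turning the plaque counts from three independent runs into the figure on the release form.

A plaque can come from one phage or a whole clump. Clumping agents such as polymeric biguanide (PHMB) can therefore exaggerate kill, and need checking for erratic titers across times and dilutions.

1. Use the ordinary calculation here, because this dip is an iodophor, which gives consistent survival curves.
2. From a countable plate, calculate plaques × 50 ÷ (mL plated × dilution). The 50 corrects for dilution in neutralizer.
3. Take log₁₀(water titer ÷ treated titer), so that handling losses cancel.
4. Record the mean and range as log inactivation, to show repeatability.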